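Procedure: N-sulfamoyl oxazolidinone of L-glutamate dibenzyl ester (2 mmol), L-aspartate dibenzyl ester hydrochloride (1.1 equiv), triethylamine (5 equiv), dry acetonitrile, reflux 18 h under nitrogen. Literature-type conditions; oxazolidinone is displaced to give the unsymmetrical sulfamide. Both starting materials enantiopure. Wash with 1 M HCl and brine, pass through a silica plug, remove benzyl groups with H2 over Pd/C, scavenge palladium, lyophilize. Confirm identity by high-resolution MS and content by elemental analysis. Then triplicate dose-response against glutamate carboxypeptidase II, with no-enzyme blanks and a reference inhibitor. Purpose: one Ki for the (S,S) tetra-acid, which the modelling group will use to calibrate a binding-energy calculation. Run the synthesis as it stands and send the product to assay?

The required result is a Ki belonging to one stereoisomer, so the question is whether anything else could pass through this sequence unnoticed.

Residual palladium could inhibit the enzyme, but it is scavenged. Water and salts would distort the weighed concentration, but elemental analysis establishes content. Incomplete debenzylation, or base-promoted cyclization with loss of benzyl alcohol, changes the formula, so substantial amounts should appear in the analyses. Blanks and the reference inhibitor cover background signal and assay performance.

Configuration remains. The displacement occurs at sulfur and does not itself disturb either stereocentre. However, only 1.1 equivalents of triethylamine are consumed by the hydrochloride, leaving nearly four for 18 hours at about 82 °C. Each α-hydrogen lies beside an ester and an electron-withdrawing nitrogen substituent, and aspartate esters are particularly prone to epimerization. Deprotonation of the sulfamide NH may offer some protection, but triethylamine cannot be assumed to make that complete. Enantiopure starting materials therefore do not guarantee an (S,S) product.

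An epimer would survive the washes, probably pass through the plug, and give identical mass and elemental results. Triplicate assays would simply reproduce the mixture's potency. A 10% inactive impurity would shift the binding energy by only about 0.06 kcal/mol, but extensive epimerization would matter more, and a tighter-binding epimer could dominate inhibition. Neither the extent of epimerization nor the epimers' potencies are known, and a single calibration value offers no means of exposing the error.

The synthesis can be run as written, but the product should be held back from assay until its diastereomeric purity is established. Analyse the final tetra-acid by HPLC, using small samples made from the D-aspartate and D-glutamate esters to prove that the epimers resolve. Remove any found, and measure Ki on the confirmed (S,S) material.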